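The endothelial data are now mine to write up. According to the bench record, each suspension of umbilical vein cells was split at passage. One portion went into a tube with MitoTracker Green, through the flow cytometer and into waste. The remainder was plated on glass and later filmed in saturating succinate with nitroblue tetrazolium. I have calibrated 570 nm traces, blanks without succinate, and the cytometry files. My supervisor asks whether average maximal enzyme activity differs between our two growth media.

A hasty write-up would see MitoTracker Green in the record, call every rate an underestimate, and ask for a needless repeat. I should trace which cells actually received it.

The concern is real when cells are stained and then assayed. Ordinary loading can decrease maximal succinate dehydrogenase activity, and neither repeated washes nor an artificial electron carrier protects against that. In that case I would want fresh unlabelled cultures, or matrix-targeted GFP if I needed volume from the same cells.

Here the split came before staining, and the stained portion ended in the waste. The filmed cells never met the dye, so I can analyse them normally.

I'll leave out the nuclei, fit the straight part of each trace, and take away the blank slope. Formazan production is then the optical density change per minute divided by (26,478 M⁻¹ cm⁻¹ × path length in cm). I'll use optical slice thickness for the path, once I've checked that optical density scales with it. Then I'll compare culture means between media, with no adjustment.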